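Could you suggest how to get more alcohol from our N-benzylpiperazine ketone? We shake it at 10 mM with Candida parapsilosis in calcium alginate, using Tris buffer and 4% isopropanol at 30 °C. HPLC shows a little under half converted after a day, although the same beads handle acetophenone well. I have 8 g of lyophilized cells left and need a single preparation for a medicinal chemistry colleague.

A pattern like yours arises when an easy ketone has time to reach its plateau while a slow one remains limited by the beads' activity. That activity depends partly on the ion used to set the alginate, so good acetophenone conversion does not establish that calcium suits your target.

Make your next beads with zinc, which can add tens of percentage points on sluggish piperazine ketones.

Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, cool, and stir for an hour with 4 g cells in 20 mL water. Form 1.5–2 mm beads in chilled 2% w/v zinc chloride, sending half the slurry into calcium chloride at the same strength. After 12 hours, rinse three times with 50 mM Tris, pH 7.5. Run both at 0.3 g beads per mL under your present conditions, sampling at 2, 4, 8 and 24 hours.

Neither the long cure nor your amine rules zinc out. Its known weakness is repeated reuse. Support comes from few substrates and one strain, so let your paired curves and a chiral assay decide the preparation.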